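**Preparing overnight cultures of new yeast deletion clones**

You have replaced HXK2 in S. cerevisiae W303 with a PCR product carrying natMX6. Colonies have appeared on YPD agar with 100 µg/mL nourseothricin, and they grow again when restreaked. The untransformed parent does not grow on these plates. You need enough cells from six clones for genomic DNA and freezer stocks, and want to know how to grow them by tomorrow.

Use ordinary selective overnight cultures.

1. Pick one restreaked colony per clone into 5 mL of YPD with 100 µg/mL nourseothricin. Inoculate another tube with the parent as a drug control.
2. Shake overnight at 30 °C.
3. Freeze part of each clone's culture at −80 °C in a final 15% glycerol, and pellet the rest for DNA.
4. Confirm both integration junctions and the absence of HXK2 by PCR.

The identity of the marker decides this. Nourseothricin broth gives poor growth when S. cerevisiae carries an integrated SAT1-flipper whose FLP recombinase is driven by the Candida albicans MAL2 promoter. That promoter leaks even on glucose, so the marker probably keeps being cut out. Such clones are expanded on YPD plates with 10 or 75 µg/mL nourseothricin.

Your clones carry natMX6, which encodes no recombinase and stays in the chromosome, so there is no reason to switch to plates. If a tube stays clear, check the inoculum and drug dilution, then retest that clone.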